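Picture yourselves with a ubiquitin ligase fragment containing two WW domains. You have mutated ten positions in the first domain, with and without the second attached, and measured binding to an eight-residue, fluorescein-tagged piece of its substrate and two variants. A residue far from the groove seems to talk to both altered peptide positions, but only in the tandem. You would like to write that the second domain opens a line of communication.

Before you write that, lengthen the peptide with its native sequence. Coupling belongs to the whole complex, and yours could vanish with a longer ligand that binds just as tightly. Your two positions agree? They share the same cut ends and dye. So repeat the four measurements, wild type, each single mutant and the double, in both constructs, including some uncoupled residues as controls. At each length, subtract the isolated coupling from the tandem coupling. If the gap survives beyond error, you have support for the neighbor's role. If it closes, report it for that short, tagged peptide only.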